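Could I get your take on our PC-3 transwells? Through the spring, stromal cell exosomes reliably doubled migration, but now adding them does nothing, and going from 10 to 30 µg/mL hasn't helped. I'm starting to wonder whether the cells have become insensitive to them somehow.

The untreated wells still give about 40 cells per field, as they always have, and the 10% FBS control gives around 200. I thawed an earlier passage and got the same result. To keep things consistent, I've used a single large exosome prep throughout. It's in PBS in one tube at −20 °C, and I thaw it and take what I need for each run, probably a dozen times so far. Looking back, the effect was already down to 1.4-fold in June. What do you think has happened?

Your exosomes have almost certainly lost activity after a dozen thaws and months in PBS at −20 °C. That fits the gradual decline, while the steady controls and earlier passage argue against the cells changing.

- Make a fresh prep, since the old one can't be rescued.
- Store single-use aliquots at −80 °C in low-binding tubes. Adding 25 mM trehalose helps protect them, but put it in your vehicle control too.
- Run fresh and old preps side by side at 10 µg/mL with your usual controls, including a once-thawed new aliquot to check your storage.

If fresh material restores the doubling, you have your answer, and should repeat the runs from around June onwards. If it doesn't, check the stromal cells' passage number and mycoplasma status, and prepare again from an early vial.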